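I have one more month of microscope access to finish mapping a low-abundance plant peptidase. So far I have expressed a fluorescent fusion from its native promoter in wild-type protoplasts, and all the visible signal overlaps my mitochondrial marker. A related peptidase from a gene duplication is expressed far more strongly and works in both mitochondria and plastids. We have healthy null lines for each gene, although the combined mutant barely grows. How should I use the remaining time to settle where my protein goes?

Spend it on the line lacking the abundant peptidase. Your protein could have a plastid pool that remains invisible while that paralog is present, so more sensitive wild-type imaging cannot settle the question.

1. Confirm the knockout, then transfect it and wild type on the same day with your native-promoter fusion. Give this comparison priority, because it looks for the missing pool without forcing expression.
2. Add wild-type cells carrying a strong-promoter fusion, plus cells carrying the tagged paralog to show that you can detect plastid labeling.
3. Determine background in each genotype using stained cells without the fusion.
4. Image the next day at fixed settings suited to faint plastid signal. Count positive cells in each preparation from single sections.
5. Measure your gene's transcript in the knockout to see whether it has been induced.

If both the knockout and strong expression reveal plastids, report that targeting along with those conditions. Overexpression alone is less convincing. The precedent is slim and the mechanism unknown, so try a second knockout allele and avoid claiming competition for import.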